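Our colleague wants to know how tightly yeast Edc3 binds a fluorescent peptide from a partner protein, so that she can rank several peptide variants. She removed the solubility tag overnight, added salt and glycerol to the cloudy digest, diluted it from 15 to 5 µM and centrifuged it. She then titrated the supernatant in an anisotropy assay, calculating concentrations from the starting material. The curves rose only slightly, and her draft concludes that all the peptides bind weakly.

Remake the Edc3 with arginine added early, and measure its soluble concentration before fitting any affinities. Edc3 condenses below 1 µM, and neither salt nor glycerol disperses it. Much of it probably pelleted, so the assumed concentrations would be too high and binding would look falsely weak.

Start from tagged stock, because day-old condensates take more arginine and may not recover. Less than an hour after a pilot digest clouds, bring equally concentrated portions to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine, retaining the salt and glycerol treatment for comparison. Check for droplets, centrifuge, and calculate the supernatant-to-unspun ratio of the Edc3 band from equal gel loadings. Take the smallest dose with a ratio near one, verify that the protease works in it, and cleave in that buffer.

Run the titrations that day with arginine constant across all wells, checking that the highest Edc3 concentration remains free of droplets. Arginine could itself weaken binding, so confirm the peptide ranking at a second concentration that also keeps Edc3 soluble.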